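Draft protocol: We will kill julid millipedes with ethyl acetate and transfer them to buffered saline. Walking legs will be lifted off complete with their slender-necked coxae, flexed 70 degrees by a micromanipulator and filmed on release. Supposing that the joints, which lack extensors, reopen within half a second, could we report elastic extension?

Comments: Uneven bending would be the common objection, but the micromanipulator answers it.

The weaker point is that disabling a force is taken to mean abolishing it. Partial activity often survives, and shows itself when driven hard. A plant receptor rebuilt for a synthetic chemical, for instance, still answers weakly to large doses of its old hormone.

Here detachment disables the hydraulics, but a strong bend could pressurize hemolymph retained by the coxa, exaggerating elasticity. This probably explains recoil in spirostreptid millipedes, so suspect it in julids. Your result would establish only that the trunk is unnecessary. Add these steps:

1. Remove the coxa and repeat the bend. Sudden slowing points to pressure within the leg.
2. Isolate a joint with open cuts midway along both neighbouring segments. Report elasticity only if it remains fast.
3. If it does, cut the ventral membrane, sparing the hinge, and check whether extension is lost.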